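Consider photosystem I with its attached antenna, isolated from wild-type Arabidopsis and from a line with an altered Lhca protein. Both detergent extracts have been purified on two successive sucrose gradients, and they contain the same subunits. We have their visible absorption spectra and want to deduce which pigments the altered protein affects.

Absorbances add, so each spectrum contains the complex plus any loose carotenoid traveling with it. Define S(λ) = N × A(λ)/Q, where A is baseline-corrected absorbance, N is chlorophylls per complex and Q is the 550–750 nm area. Carotenoids barely contribute to Q, so

S(λ) = P(λ) + cK(λ),

with P the integral pigments' spectrum, K the loose carotenoid's spectrum and c its amount per complex. Mutant minus wild type is therefore

D = ΔP + ΔcK.

Two gradients do not guarantee Δc = 0, and at 350–520 nm the second term resembles a real carotenoid change. One subtraction cannot separate them.

We therefore change c while preserving P. Run both samples side by side through another sucrose gradient in mild detergent, collect the same band and obtain D′ identically. For intact complexes,

D − D′ = (Δc − Δc′)K.

Thus a carotenoid feature that vanishes with the red difference unchanged was loose. If it only declines, repeat to look for a plateau. A changed red difference suggests damage or free chlorophyll. Persistent features exceeding wild-type variation are candidates for ΔP, pending pigment analysis or structural confirmation.

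Experimental support is limited and cyanobacterial. Plant antennae may lose real, weakly bound pigments, so report both stages.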